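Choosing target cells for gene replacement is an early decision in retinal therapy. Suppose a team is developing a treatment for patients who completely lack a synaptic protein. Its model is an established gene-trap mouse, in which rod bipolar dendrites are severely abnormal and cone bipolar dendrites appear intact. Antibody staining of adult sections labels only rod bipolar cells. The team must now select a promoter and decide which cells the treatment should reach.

Establish which cells are affected in a verified germline deletion before selecting the promoter. Transcripts can bypass a trap cassette and produce enough protein to sustain one cell class, however badly another fares. The patients have no such reserve, so a treatment modeled on the trap could miss cells they need repaired.

Recombine an early, essential floxed exon in the germline, breed out Cre, and intercross carriers. Confirm protein loss by a validated western blot. Compare both bipolar classes across deletion, trap and wild-type animals of one age and background, treating heterozygotes separately. Because phenotypes give only indirect evidence of bypass, also measure normal transcript and full-length protein. A trap that matches the deletion remains a suitable model.

Reexamine the unlabeled cells as well, imaging them whole at several developmental stages with a tagged allele. Adult sections can overlook localized or transient protein.

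If both classes are defective in the null, delete the gene in candidate source populations, individually and in combination, and compare severity with the null. Choose a promoter covering the populations that must supply the protein.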